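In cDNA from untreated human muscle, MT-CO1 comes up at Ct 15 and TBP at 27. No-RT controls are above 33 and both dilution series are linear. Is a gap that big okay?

Yes, that gap is normal for muscle. Twelve cycles is roughly a 4,000-fold difference, and you are comparing one of the most abundant mRNAs in a tissue packed with mitochondria against a modestly expressed transcription factor.

Your controls support it. The no-RT signal is more than 18 cycles behind MT-CO1, so mtDNA carryover is negligible, and more than six behind TBP, which puts background below about 2%. With both dilution series linear, there is nothing to repeat.

If you go on to compare samples, a few things will make it easier:

1. Take the efficiencies from your existing curves. Slopes of about -3.1 to -3.6 correspond to 90 to 110%. Use delta-delta Ct if the two are closely matched, and an efficiency-corrected calculation otherwise.
2. End the baseline window two or three cycles before MT-CO1 starts to rise. Automatic settings usually manage this, but a fixed window of cycles 3 to 15 would run into the signal.
3. If later samples come up before about Ct 12, dilute the cDNA 1:100 for all the MT-CO1 wells, which adds about 6.6 cycles. Leave TBP at its present input, since the dilution factor cancels in fold changes.

At Ct 15 and 27, you can use the data as they are.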